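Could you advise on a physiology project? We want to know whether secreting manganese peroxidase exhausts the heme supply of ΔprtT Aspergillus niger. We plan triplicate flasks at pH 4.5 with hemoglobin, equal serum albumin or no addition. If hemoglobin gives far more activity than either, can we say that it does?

Not yet. Your treatment adds bulk along with heme, and bulk can act by itself. Acid and base fed into a well to switch a surfactant produce vortices that look surfactant-driven, yet they swirl without any surfactant, possibly through buoyancy. Your globin, like those feeds, could make you diagnose a shortage that isn't there.

Albumin won't protect you, because it happens to reproduce little of hemoglobin's benefit in this fungus. Soy protein and skim milk can reproduce it fully without heme, even in ΔprtT, and hemin may have no effect.

Labs disagree, so try 5 g/L soy, 7.5 g/L skim milk and fresh hemin yourself. If either protein matches hemoglobin, report that the cells' own heme suffices for that titre.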